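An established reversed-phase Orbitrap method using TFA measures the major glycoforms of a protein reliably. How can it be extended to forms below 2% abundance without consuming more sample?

I would first replace the TFA, because its ion suppression and adducts are probably costing you the most. Try 0.05% difluoroacetic acid (MS grade) in both solvents, which usually improves signal while keeping most of the peak shape. Going to 0.1% improves separation but can cost you weak forms. Formic acid at 0.1% gives more signal still, if your column tolerates it without broadening. Replace the TFA entirely and flush thoroughly, since it lingers and even a reduced amount forms adducts.

Then work through these, using a standard protein to save sample:

1. Strip remaining adducts, which split the signal and can mimic minor glycoforms. On Exactive-type instruments, even maximum source CID may do little, so try All Ion Fragmentation (AIF) at its lowest energy, about 10 eV. Gentle activation in the collision cell can remove adducts while leaving the protein intact, even if you must keep TFA. The benefit varies with protein and instrument, so compare runs with it on and off.

2. Narrow the scan range. The Orbitrap accepts a limited number of charges per scan, so spend them on the best three to five charge states, reselected after changing acid. For particular minor forms, add SIM windows that exclude the dominant glycoform, and keep a full scan for reference.

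3. Optimize for signal. For a large protein, start at the 15,000 or 17,500 resolution setting with 5 to 10 microscans. Raise the maximum injection time if the AGC target is not reached, and increase source energy only as far as it helps.

4. Reduce the column diameter. Moving from 2.1 mm to 1 mm at 50 to 70 µL/min gives up to about fourfold higher peak concentration from the same load, provided dead volume is small. Capillary flow offers more if you have the hardware.

5. Process the whole peak. Use sliding window deconvolution, since glycoforms elute at slightly different times, and lower any relative abundance cutoff that could be hiding them.

If minor forms still overlap with major ones or their adducts, you need separation more than signal. Wide-pore amide HILIC resolves glycoforms well, and for an antibody, IdeS digestion gives much simpler subunit spectra. Fluorescently labeled released glycans are the best fallback for quantification, although you lose how the glycans are combined on each molecule.

Accept a minor form only if it appears in several charge states and in replicate runs. Check that it does not grow relative to the major forms with source or collision energy, which suggests sugar loss (especially sialic acid, 291 Da), and confirm that the major glycoform ratios still match your TFA method.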